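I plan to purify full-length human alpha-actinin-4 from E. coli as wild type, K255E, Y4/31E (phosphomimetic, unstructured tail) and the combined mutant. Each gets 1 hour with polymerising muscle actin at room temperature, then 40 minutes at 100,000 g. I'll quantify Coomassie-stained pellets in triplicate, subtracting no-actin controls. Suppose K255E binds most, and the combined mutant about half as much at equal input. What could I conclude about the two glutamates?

Let's imagine we get this result, the no-actin pellets are clean, and our interpretation is still wrong. What could those controls have missed? They reveal aggregates that sediment alone, but protein that stays soluble and cannot bind actin would be invisible. So we should ask whether the combined mutant could simply be a partly misfolded preparation.

To explain the whole difference, roughly half of it would have to be inactive relative to K255E, and more if binding is near saturation, while remaining soluble and full length. Yet the only differences between these proteins are two substitutions in an unstructured tail. There is no folded core there to disrupt, and extra negative charge generally favours solubility. K255E lies within the actin-binding domain, but both proteins carry it. Selective misfolding on that scale is therefore unlikely.

Next we might wonder whether we are measuring crosslinking, since alpha-actinin is a dimer that bundles filaments. That would matter in a low-speed spin. At 100,000 g for 40 minutes, single filaments and bundles both sediment, so pelleted actinin reports binding. Trapped liquid should contribute far too little to give a twofold difference, and the same gel shows us whether comparable amounts of actin came down.

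We can therefore conclude that the two glutamates together reduce F-actin binding in the K255E background, to about half under these conditions. The tail can thus modulate binding even when the domain carries an affinity-enhancing mutation. Comparing Y4/31E with wild type tells us whether that also holds in the normal protein, and comparing the combined mutant with wild type tells us how completely the enhancement is offset. Half the binding need not mean twice the dissociation constant, which would require a titration. The result supports inhibition by tail phosphorylation, although it neither separates the two sites nor shows that phosphotyrosine behaves exactly like glutamate.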